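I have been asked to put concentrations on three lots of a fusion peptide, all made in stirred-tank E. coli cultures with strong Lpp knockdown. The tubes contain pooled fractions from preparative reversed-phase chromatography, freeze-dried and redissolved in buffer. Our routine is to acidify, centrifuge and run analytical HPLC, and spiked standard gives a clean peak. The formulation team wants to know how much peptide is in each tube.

The strain and reactor make me pause, because acid treatment of crude supernatant from such cultures can lose most of the peptide, probably inside outer membrane vesicles. That requires vesicles in the sample, though. These tubes hold material already eluted from a reversed-phase column, so the peptide is free, just like my standard. The question also concerns the tubes, with no claim about reactor titer. I will acidify, spin and inject as usual, read peak areas against the calibration curve, correct for dilution and report the HPLC concentrations.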